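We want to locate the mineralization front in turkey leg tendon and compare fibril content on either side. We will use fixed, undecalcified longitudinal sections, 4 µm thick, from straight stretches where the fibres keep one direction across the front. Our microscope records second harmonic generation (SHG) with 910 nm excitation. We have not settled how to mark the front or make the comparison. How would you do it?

Fibre angle relative to the laser polarization is the familiar problem, but your fibres run the same way on both sides. What does change is the material around the source of the light. Whenever a signal is produced in two different surroundings, a step in intensity may reflect how efficiently it is generated or escapes, with no corresponding step in quantity.

In your tendon, one side has mineral in and around its collagen. At the equivalent boundary in thin sections of lamellar bone, deep unmineralized osteoid is brighter than mature bone, even though it contains far fewer fibrils. Attenuation by mineral is one possible reason, but it is unproven and the observations are few. Tendon is already rich in fibrils before it mineralizes, so it may behave differently. Still, I would suspect dimming on the mineralized side, which you could misread as fibril loss.

Image unstained sections with both zones in one frame, checking especially that the unmineralized side does not saturate. Then map calcium and phosphorus on those exact sections. In bone the registration landmarks are osteocyte lacunae, so look for distinctive cell spaces visible in both images, and avoid relying on tissue edges. Mark the front from the calcium profile and treat the transition as its own zone. Divide unmineralized by mineralized intensity after subtracting background from each. A value above one across your birds would show that tendon shares the brightness ordering. For fibril content itself, examine the zones defined by the mineral map with transmission electron microscopy.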